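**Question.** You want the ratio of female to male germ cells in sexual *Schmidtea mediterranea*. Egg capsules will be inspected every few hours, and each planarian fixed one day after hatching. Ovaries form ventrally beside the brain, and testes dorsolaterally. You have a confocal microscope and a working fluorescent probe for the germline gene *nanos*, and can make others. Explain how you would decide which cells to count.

**Model answer.** Differences in age could distort the ratio, but timed fixation deals with that.

The harder issue is whether one label means the same thing in two developing tissues. A marker's specificity depends on which other cells are present, and any that share it are added to the target population. In reprogrammed rat fat stromal cells, for example, the marker O4 is taken to indicate myelin-forming identity, yet incompletely converted cells display it too.

Relying on *nanos* invites that mistake, and if the extra cells occupy just one region, taking a ratio will not cancel them. In these hatchlings they happen to lie on the female side, so the ratio would be about 2.5 times too high.

Around 60% of anteroventral *nanos*-positive cells lack *piwi-1* and are probably somatic, whereas essentially all dorsolateral ones express it. Since *piwi-1* also marks stem cells, I would label both transcripts in separate channels, with DAPI. I would avoid defining germ cells by *klf4l*, which marks nearly all male but only about 56% of female cells and would reverse the bias. For each animal, I would calculate the ratio from nuclei surrounded by both *nanos* and *piwi-1* in individual sections, excluding the eyes.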